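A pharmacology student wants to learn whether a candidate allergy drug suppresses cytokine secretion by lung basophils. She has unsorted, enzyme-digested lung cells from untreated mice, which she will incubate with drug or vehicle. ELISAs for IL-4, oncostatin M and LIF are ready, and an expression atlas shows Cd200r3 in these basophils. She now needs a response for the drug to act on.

Which stimulus should she choose? She should add anti-FcεRIα (MAR-1) at 1 µg/mL, which induces all three cytokines without priming. Despite the transcript, the same dose of anti-CD200R3 (Ba13) will probably leave her nothing to inhibit.

When should she sample? She should sample at 3 hours. By 24 hours, spontaneous release is higher and LIF is no longer elevated.

What should she verify first? Because findings differ among laboratories, she should try both antibodies on vehicle-treated cells and confirm that MAR-1 lifts IL-4 above isotype.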